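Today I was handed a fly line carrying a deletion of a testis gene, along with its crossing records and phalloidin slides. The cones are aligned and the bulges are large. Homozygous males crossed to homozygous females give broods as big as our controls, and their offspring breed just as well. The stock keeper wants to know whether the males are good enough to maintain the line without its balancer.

Do I need anything beyond these records? If I were claiming normal individualization, I would want electron microscopy of mature cysts, because fertile males with tidy cones can still carry many failed ones. But the stock keeper is asking whether these flies reproduce, and the crosses measure that directly. Failed cysts, if there are any, don't alter the broods already counted. I'll set up homozygous vials, keep a balanced backup as usual, and enter the line in our records as homozygous viable and fertile.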